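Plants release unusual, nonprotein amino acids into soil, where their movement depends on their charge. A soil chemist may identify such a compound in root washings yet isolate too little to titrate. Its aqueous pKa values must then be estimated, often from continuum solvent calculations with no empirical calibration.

These estimates come from enclosing each protonation state in a cavity, from which some electron density escapes. With UAKS cavities, standard IEF-PCM tends to overestimate pKa. D-PCM reduces the error by roughly 0.5–1 unit, provided the escaped charge is explicitly compensated. In Gaussian 09, apply `M062X/6-311++G** SCRF=(DPCM,Solvent=Water,G03Defaults,Read)` with `ICOMP=4`, `Radii=UAKS`, `Alpha=1.2` and `Surface=SES` to solution geometries, treating water and hydronium identically. The thermally corrected free energy of proton transfer to water gives pKa = ΔG/1.364 − 1.74 (kcal/mol, 298 K, 1 M). Evidence beyond common amino acids is lacking, so compare both models on measured relatives first.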